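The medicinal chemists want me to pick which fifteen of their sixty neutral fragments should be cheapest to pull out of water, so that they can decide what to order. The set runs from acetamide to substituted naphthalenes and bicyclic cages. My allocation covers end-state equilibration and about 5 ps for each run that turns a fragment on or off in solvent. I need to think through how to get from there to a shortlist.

Each work value will come from forcing water to make room for a fragment, or to fill the space it leaves, faster than the liquid can relax. Some of that work is dissipated, and the more there is, the poorer my hydration free energy. With linear coupling I could be accepting an avoidable error of about 2 kJ/mol, or as much as 10 with badly matched soft-core parameters. That could reshuffle my shortlist, and I can't count on cancellation across such different sizes.

So I'll use enveloping distribution sampling with a negative s. It opens the cavity earlier and more smoothly, and it seldom fails to lower dissipation relative to linear coupling. The cages should gain more than acetamide does.

I need equilibrium runs first, with the fragment decoupled as A and coupled as B. They provide snapshots, plus the mean μ and standard deviation σ of U_B−U_A at either end. Soft cores stay on for Lennard-Jones and electrostatics, and I'll take the AMBER18 version with α = 0.5 and β = 12 Å².

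Every fragment then gets its own s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The −10 may not be ideal, but it works in simple systems, so I'll begin there. Each also gets its own moving offset, E(λ) = (1−λ)μ_A + λμ_B. My custom integrator will propagate

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

I'll switch in both directions, sum the energy changes from each update of λ and E, and apply the Bennett acceptance ratio. Then I must add E(1) to each A-to-B result. The offsets differ between fragments, so forgetting them would scramble the order.

I won't economize with 1–3 ps runs, which are unreliable under either coupling. Even at 5 ps I should allow for errors near 4 kJ/mol. At 10 ps the choice of coupling would stop affecting accuracy, but I can't afford that. I'll run at 5 ps and send the fifteen least favorably hydrated fragments, with near-ties marked as alternates.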